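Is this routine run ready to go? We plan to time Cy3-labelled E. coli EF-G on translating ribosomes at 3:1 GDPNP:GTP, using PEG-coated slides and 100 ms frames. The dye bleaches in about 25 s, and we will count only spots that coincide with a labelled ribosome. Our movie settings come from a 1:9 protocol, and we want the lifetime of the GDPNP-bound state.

Best answer: Sticking to the slide is a small concern, since you require colocalisation. But you are timing a blocked enzyme while both blocker and substrate surround it. If the blocker can slip out, substrate can end the wait and fresh blocker can renew it, so the mixture sets the duration.

Your analog-rich mix should give stalls of roughly 15 to 20 s, which bleaching will shorten to about 10. You would report a number belonging to your buffer and laser as a property of EF-G.

So it isn't ready. EF-G probably escapes by exchanging GDPNP for GTP on the ribosome, and higher ratios make long events several times longer as well as commoner. Dim the light until bleaching takes about three minutes, and record for several minutes. Run 1:9, 1:2 and 3:1 at constant total nucleotide, plus GTP alone. Fit the slow lifetime and slow fraction separately in each, and report every lifetime with its ratio.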